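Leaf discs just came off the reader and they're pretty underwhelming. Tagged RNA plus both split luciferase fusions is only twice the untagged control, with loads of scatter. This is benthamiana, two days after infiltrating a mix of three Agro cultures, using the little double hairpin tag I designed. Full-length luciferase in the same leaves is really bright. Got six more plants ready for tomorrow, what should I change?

I'd lower the dose of both fusions first, because abundant luciferase halves complement without RNA. Today's raw counts will help you choose among the likely causes.

1. If the untagged control is well above uninfiltrated leaf, suspect excess protein. Try each fusion strain at a final OD600 of 0.02, 0.1 and 0.3, holding the RNA strain at 0.5. Equalize total OD with empty Agro.
2. If both samples are near blank, something may be poorly expressed. Add a p19 strain at 0.1, and check today's leaves for both fusions by western and the RNA by RT-qPCR, with DNase and a no-RT control.
3. If everything is expressed and dilution doesn't help, your tag may misfold or hold the halves badly. Check its predicted fold with the flanking sequence, then try other spacers, the reverse hairpin order, tandem copies or a published tag. A rigid, paired spacer may turn the halves away from each other despite flexible protein linkers. If yours pairs with itself, try lengths spanning at least 20 nucleotides, roughly one helical turn at two nucleotides per pair.

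Tomorrow, give each dose two plants, all with p19. Rest the cultures for two to three hours in infiltration buffer with 150 µM acetosyringone. Put tagged and untagged mixes on opposite halves of two or three similar leaves per plant, since paired ratios cancel much of the scatter.

Sample on days two and three, averaging four discs per patch and avoiding veins and syringe marks. Float them the same side up on 1 mM luciferin, if it's firefly, and read after ten minutes in darkness.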